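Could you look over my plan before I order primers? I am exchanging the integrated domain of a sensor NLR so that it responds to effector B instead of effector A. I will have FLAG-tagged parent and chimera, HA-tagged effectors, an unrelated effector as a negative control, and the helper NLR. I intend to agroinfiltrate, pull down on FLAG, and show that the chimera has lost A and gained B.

Order primers for one more construct, with the integrated domain removed and its neighbours joined. Run all three receptors against A and B from the start. A may still come down through the retained regions, making a good swap look unsuccessful, and your unrelated effector cannot reveal that. This is documented for very few receptors, so check yours with the deletion. Let cell death with the helper decide whether specificity changed. If only B activates the chimera and binds the purified new domain, an A band shared with the deletion does not undermine your switch.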